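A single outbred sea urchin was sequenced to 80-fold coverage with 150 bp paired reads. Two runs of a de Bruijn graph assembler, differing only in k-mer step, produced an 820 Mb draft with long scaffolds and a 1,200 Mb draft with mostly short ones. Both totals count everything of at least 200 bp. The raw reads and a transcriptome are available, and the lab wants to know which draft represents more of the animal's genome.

Calling the longer draft more complete confuses assembled bases with distinct genomic positions. It may well cover fewer positions, as follows from how the graph is built.

At heterozygosity h, a k-mer spans a variant with probability about 1 − (1 − h)^k, nearly half for h = 0.01 and k = 60. Variants fork the graph, and nearby forks may multiply paths. Unmerged paths can emerge as redundant scraps while other sequence drops out, leaving a draft around 50% oversized.

Now consider a locus with depth D. Assembled once, it attracts both alleles' reads and shows their SNPs. Assembled twice, each copy attracts its own reads, giving about D/2 and few SNPs. Two paralogs merged together give about 2D, with their differences posing as SNPs. The procedure follows.

1. Obtain expected heterozygosity and haploid size from the raw k-mer spectrum.

2. Assemble at several adjacent settings, since failure can be sudden. Distrust totals that plunge between 200 bp and 1 kb cutoffs. Filtering cannot return lost sequence.

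3. Most importantly, map reads to each draft, deduplicate, call variants, and calculate SNPs per base. Surplus length with depressed heterozygosity indicates expansion. Choose a contiguous draft that fits step 1.

4. Given a trusted reference of length R, align to it and find the missing fraction m. A draft of length A represents R(1 − m) distinct bases, so its expanded fraction is [A − R(1 − m)]/A.

5. Count gene predictions without transcript or protein support, which shattering inflates. BUSCO duplication can stay low because broken copies score as fragmented or missing.

6. Compare important families with the best draft at 98% identity, counting each reference base once, or about 80% for collapsed paralogs. Longer, shallower, less heterozygous regions suggest expansion, and the opposite suggests collapse. Shallower but more heterozygous regions may hold both, so inspect repeats.

7. Because these errors can cancel in total length, test functional enrichment between drafts with a shared 1 kb cutoff and false-discovery correction. Identical reads make any significant difference technical.

The magnitudes have little support beyond nematode data, so measure them in the urchin.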